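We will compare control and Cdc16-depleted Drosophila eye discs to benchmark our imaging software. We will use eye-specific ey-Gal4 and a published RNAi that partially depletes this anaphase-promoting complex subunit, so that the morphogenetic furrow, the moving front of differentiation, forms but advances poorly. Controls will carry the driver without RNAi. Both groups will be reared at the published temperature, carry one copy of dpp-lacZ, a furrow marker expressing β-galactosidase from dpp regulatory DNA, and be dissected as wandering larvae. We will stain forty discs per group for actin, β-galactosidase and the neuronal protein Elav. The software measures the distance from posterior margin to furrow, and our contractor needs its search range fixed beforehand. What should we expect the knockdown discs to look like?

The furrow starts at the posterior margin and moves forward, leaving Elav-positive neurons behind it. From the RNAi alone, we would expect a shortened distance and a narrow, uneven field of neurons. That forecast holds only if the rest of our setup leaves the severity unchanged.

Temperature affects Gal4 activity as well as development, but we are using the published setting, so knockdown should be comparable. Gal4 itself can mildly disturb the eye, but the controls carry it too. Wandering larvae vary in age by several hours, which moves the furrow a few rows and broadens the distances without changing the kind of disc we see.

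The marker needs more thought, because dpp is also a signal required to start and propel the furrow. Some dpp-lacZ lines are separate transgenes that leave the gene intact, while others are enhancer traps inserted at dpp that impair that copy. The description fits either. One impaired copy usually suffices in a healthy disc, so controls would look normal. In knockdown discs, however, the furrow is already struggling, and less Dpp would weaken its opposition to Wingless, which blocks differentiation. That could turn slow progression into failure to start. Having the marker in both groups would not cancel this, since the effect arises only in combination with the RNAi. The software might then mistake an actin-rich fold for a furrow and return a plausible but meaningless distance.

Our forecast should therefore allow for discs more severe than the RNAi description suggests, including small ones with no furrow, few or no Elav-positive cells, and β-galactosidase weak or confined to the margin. Could we rule this out by learning that our line leaves dpp intact? Nothing in the design tells us, and here the answer comes from limited experimental evidence rather than deduction. Even as an added piece of regulatory DNA, dpp-lacZ can stop the furrow forming in this partial knockdown. The extra sequence might compete for factors that sustain dpp expression, but that is untested, and the insertion site or background could equally be responsible. We can, however, ask whether we need the marker at all. Actin already outlines the furrow, and Elav confirms that neurons lie behind it.

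With the marker, then, we should be prepared for discs with no furrow to measure. I would leave it out of both groups and benchmark on actin and Elav, where I am fairly confident we will see the expected short, uneven advance. We should inspect a few of those discs before fixing the range from zero to beyond the control distance, and let the software report that no furrow was found.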